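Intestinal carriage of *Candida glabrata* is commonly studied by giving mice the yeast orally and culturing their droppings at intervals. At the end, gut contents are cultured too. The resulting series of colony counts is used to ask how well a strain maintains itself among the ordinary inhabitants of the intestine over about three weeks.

Most investigators first reach for antibiotic water, which makes yeast plentiful. Yet even one drug disrupts bacterial competition and may mask a fitness defect.

When those bacteria matter, begin with a wild-type pilot on plain water. Give several cages of chow-fed, eight-week-old female C57BL/6J mice a single 10⁸-cell gavage, keeping saline controls separate. Sample stool through day 21, then the cecum. Spread undiluted homogenates of weighed material on chromogenic Candida agar. With 50 mg in 1 mL and 0.1 mL plated, each colony represents 200 CFU/g.

Success means that controls stay negative while most inoculated animals level off and remain positive. Expect around 10³ CFU/g in the cecum, since demanding 10⁵ would reject a working model. Report both log burden and the proportion positive.

The pilot is essential because such persistence is documented from one facility only. Elsewhere, clearance can take just 2–6 days at comparable doses, and the discrepancy remains unexplained. If viability and assay sensitivity are sound, treat disappearance as real. Ampicillin, at 1 mg/mL in water, is then an option that sacrifices the undisturbed microbiota.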